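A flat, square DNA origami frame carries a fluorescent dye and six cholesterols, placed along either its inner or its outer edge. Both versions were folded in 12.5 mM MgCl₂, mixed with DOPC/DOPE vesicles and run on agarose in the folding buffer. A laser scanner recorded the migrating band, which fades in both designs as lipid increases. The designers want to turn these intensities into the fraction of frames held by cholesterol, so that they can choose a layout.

Start with what removes a frame from the band. Vesicles barely enter agarose, so any frame attached to one is held back. If the free-band intensity is I with lipid and I₀ without, the bound fraction is f = 1 − I/I₀.

Suppose cholesterol holds a fraction a. Magnesium also bridges DNA to zwitterionic headgroups, capturing a fraction m of the remainder. In this simple model, I/I₀ = (1 − a)(1 − m), so f = a + m(1 − a). The scan therefore overestimates anchoring unless m is near zero.

Adding NaCl to the incubation cannot guarantee that. In the wells, sodium disperses, and magnesium from the running buffer could restore adsorption. Magnesium must leave the sample, vesicles, gel and tank, while concentrated sodium takes over stabilizing the sample.

1. Exchange the frames into 50 mM HEPES, 500 mM NaCl, pH 7.6. Use a prerinsed 100 kDa filter and five 400 µL washes, each about two minutes at 1,500 × g. Dilution alone can leave millimolar magnesium.
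2. Confirm folding by atomic force or electron microscopy. If frames deteriorate, try more NaCl, then the least magnesium that preserves them, retesting cholesterol-free frames each time.
3. Prepare vesicles in the same buffer.
4. Incubate 2–5 nM frames with 0, 10, 25, 50, 250 and 500 µM lipid for an hour at room temperature, or longer if binding is still rising. Include cholesterol-free frames at 0 and 500 µM.
5. Cast and run 1.5% agarose in magnesium-free 0.5× TAE, at about 65 V for 90 minutes in ice water.
6. Calculate f, accepting it only if cholesterol-free frames stay unshifted and anchored frames give a defined band that shifts progressively.

The evidence is qualitative and laboratories report mixed results, so measure m yourself. Repeat the cholesterol-free lanes with 10 mM MgCl₂ in sample, gel and tank, where a = 0 and hence f = m.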